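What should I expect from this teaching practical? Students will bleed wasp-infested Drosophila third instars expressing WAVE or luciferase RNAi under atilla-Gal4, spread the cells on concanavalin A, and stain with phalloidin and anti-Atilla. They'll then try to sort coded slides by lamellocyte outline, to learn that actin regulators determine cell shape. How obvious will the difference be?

Best answer. You might fear that beginners will confuse cell types, but anti-Atilla identifies the lamellocytes for them.

The risk lies in borrowing a classic phenotype for a different cell. A demonstration works only if the protein actually goes and that cell depends on it, and related cells can have different needs.

WAVE loss deforms plasmatocytes, but lamellocytes look normal without it, as they do after Arp2/3 knockdown. Expect students to be guessing, and perhaps to decide that actin regulation is irrelevant. Changing the hairpin alone may disappoint too, since atilla-Gal4 is weak and starts late, probably leaving older protein in place.

Change both. Cross Tep4-Gal4 to frl, Rac2 or Cdc42 RNAi and rear at 25°C. This nominal progenitor driver is also active in lamellocytes, more so than atilla-Gal4, and depletes protein there while leaving plasmatocytes alone. After an hour's spreading on 0.5 mg/ml concanavalin A, students should find stellate lamellocytes that they can distinguish from the luciferase controls.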